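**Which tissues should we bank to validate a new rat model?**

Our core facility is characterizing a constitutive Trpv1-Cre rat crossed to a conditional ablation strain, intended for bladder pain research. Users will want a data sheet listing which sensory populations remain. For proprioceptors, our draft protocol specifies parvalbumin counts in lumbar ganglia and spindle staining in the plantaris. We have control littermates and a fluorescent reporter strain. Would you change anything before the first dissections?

**Best answer:** Add T6-T9 ganglia, erector spinae, and thoracic and lumbar spinal cord. In mice, proprioceptors acquire target-specific gene expression before birth, and Trpv1-Cre captures a group that serves back muscles and synapses in the median motor column. Leg muscle misses that group, while lumbar ganglia contain so few that substantial loss can disappear into counting noise.

I wouldn't assume rats are identical, as the evidence comes from young mice. Cross your driver to the reporter and measure what proportion of proprioceptors is labeled at each level. Antibody staining for TRPV1 in adults cannot recover that history.

Then compare ablated rats with controls:

- Obtain separate thoracic and lumbar counts per ganglion. Pair parvalbumin with Runx3, since some skin mechanoreceptors also contain parvalbumin.
- Label back muscle and plantaris for neurofilament and VGLUT1, and count innervated spindles and tendon organs in equivalent regions. Avoid "percent innervated," which ignores organs that never developed.
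- Quantify VGLUT1 terminals on ChAT-positive cells in the median and lateral motor columns separately.

Give back and limb proprioceptors their own entries on the data sheet.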